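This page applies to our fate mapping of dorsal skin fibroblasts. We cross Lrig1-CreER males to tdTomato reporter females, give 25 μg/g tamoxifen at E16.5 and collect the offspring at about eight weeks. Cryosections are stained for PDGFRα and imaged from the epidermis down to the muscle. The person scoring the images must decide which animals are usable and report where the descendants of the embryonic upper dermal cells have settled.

1. Measure recombination in a pilot litter. The territory labelled depends on efficiency, which you cannot infer from dose alone. Sparse induction marks mainly arrector pili and dermal papilla.

2. Write down the expected pattern before scoring. With efficient induction, expect label in papillary dermis, dermal papilla and arrector pili, in many dermal sheath cells, and in reticular fibroblasts. The adipocyte layer should be largely negative, with occasional labelled Sca1+ cells. The familiar scheme of an upper Lrig1 lineage and a lower Dlk1 lineage underpredicts this territory by a whole layer.

3. Keep animals that have reticular label. This is the most important rule, because using that layer as a negative control would discard the best-induced mice. Judge leakiness from uninduced mice of the same genotype.

4. For each compartment in each animal, divide tdTomato-positive PDGFRα+ cells by all PDGFRα+ cells. Separate sheath cells from fibroblasts between follicles, or follicles passing through the reticular layer will inflate its score. Likewise, separate mature adipocytes from neighbouring stromal cells.

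5. Identify deep labelled cells with Sca1. Adult skin no longer expresses Dlk1 protein, and CD26, a papillary marker in neonates, marks most reticular fibroblasts in adults.

6. Match hair cycle stage across animals. Cells currently expressing Lrig1 are scarce in telogen but approach half of all fibroblasts in anagen.

7. Add an E16.5 Dlk1-CreER trace if your claim requires separate lineages. Its label should remain in the lower dermis of adult telogen skin. Any claim about a treatment also needs identically induced vehicle controls, since deep Lrig1-traced cells occur without treatment.

8. Report your own reticular fraction. These expectations come mainly from sections of a few adult mice, without a controlled dose series. Whether deep label reflects recombination in weakly expressing cells or later mixing is unresolved.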